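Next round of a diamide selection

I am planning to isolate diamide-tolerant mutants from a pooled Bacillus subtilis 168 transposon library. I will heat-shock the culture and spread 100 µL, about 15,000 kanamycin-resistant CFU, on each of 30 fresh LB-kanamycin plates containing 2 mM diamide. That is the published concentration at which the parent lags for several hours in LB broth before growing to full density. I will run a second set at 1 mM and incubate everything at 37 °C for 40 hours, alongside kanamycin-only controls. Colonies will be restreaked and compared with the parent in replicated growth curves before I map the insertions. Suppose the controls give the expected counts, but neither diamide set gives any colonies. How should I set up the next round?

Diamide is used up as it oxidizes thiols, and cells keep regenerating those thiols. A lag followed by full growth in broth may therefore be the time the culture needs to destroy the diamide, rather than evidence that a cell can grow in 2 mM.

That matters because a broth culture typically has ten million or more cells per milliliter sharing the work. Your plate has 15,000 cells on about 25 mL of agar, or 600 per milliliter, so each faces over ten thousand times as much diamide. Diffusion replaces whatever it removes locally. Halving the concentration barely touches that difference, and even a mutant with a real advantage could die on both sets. Could anything else explain empty plates? Normal control counts would exclude a dead library or a problem with kanamycin alone, although recently heated cells might be more sensitive to diamide. Sampling is an unlikely cause, since 450,000 CFU per set should cover a reasonably diverse library many times, and decayed diamide would give more growth. The likeliest explanation is that both doses are far too high for isolated cells, so the result would not show that tolerant mutants are absent.

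I would recalibrate on agar, going well below a tenth of the broth dose. Use fresh plates at 0, 0.025, 0.05, 0.1, 0.2, 0.3, 0.4 and 0.6 mM, with the same heat shock, kanamycin, inoculum and 40 hour incubation. Most insertions should behave like the parent, so the library itself will show where ordinary growth fails. Run the 30 plates at the lowest dose that suppresses bulk growth and leaves discrete colonies. When you confirm candidates, match their starting density to the parent's, since a heavier inoculum alone could shorten the lag.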